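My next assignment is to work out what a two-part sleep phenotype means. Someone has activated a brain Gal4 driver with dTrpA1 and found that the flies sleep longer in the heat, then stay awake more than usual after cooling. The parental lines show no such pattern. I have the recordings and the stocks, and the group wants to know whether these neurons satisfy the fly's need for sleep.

I notice that I am treating the wakefulness as a consequence of the sleep. Yet all I know is that both follow activation of everything this driver labels. If that includes the ventral nerve cord, brain cells might supply the sleep and cord cells the wakefulness. More parental controls or better video would not separate them.

So I will start by crossing the driver to UAS-dTrpA1 alone and to UAS-dTrpA1 with tsh-Gal80, to block cord expression. I need driver-only and effector-only controls both with and without Gal80.

Next I will image GFP in brain and cord under identical settings for both conditions. I must see the cord go dark and the target stay labelled. If my target expresses tsh, this approach is unsuitable.

All genotypes will then go through one run, with baseline at 22°C, 24 hours at 29°C and at least a full day of recovery. Sex and lighting can change the phenotype, so I will keep the original choices.

I want one effect for activation and another for recovery, each calculated as (experimental sleep − its baseline) − (control sleep − its baseline). I will test the difference Gal80 makes to each, since a lost significance star is insufficient.

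Should only the induction survive, the drop depends on tsh-expressing cells, probably in the cord, and I cannot call it homeostatic. I must check that induction is just as strong, though, because weaker induction could shrink a real rebound. Should both survive, homeostasis stays open but unproven. Should both go, I can assign neither to the brain target alone.

Afterwards, I can narrow the region by activating drivers that share the off-target cells but lack my target. Cha-Gal80 might erase both phases and settle nothing. I still need video and arousal tests to establish sleep.

The evidence for separate sources is slender and real rebounds exist, so I will let these crosses decide.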